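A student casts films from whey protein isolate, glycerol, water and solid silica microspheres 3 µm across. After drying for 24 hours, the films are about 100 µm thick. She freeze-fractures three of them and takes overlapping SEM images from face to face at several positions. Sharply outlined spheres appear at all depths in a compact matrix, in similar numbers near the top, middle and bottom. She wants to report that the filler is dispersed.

Question 1. What would a hasty verdict of "inconclusive without lipid staining" get wrong?

Answer. It would apply a caution about wax to a film made without any. In slowly dried wax emulsions, some lipid can form layers at either face that blend with the protein in fracture relief. Those films need stained optical sections and inspection of both surfaces before being called dispersed.

Question 2. Why can she trust her micrographs?

Answer. Her filler is solid silica. The spheres cannot melt, spread or merge during casting, so they remain recognizable wherever they go. An enriched layer would appear as crowded spheres, and her images cover the entire thickness. A fat-soluble dye would have no filler phase to mark.

Question 3. How should she finish the analysis?

Answer. She should divide each section into equal depth bands, count spheres per unit area in each, and note any clusters. With similar counts across depths and films, she can report that the silica is dispersed through the thickness on the SEM evidence alone.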